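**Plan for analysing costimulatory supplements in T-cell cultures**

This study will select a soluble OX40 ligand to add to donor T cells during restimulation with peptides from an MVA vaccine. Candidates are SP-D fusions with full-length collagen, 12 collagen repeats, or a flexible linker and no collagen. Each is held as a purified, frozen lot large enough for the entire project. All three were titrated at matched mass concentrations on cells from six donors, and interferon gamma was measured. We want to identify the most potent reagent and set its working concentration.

Selection will follow a standard concentration-response analysis, because the project will use measured doses of the very lots that were tested.

Potency at matched concentrations would be insufficient if a recombinant poxvirus had to make the ligand. Supernatant activity depends on the amount secreted as well as its potency, and collagen-containing SP-D fusions that lead plasmid screens can be poorly produced from the viral genome. That situation calls for building a collagen-free virus too and comparing output. Here the protein already exists in sufficient quantity, and we set its concentration by pipetting.

1. Lot records will be reviewed to confirm that concentrations were determined by the same method and that purity and endotoxin meet our limits.
2. For each donor, the response to peptide alone will be subtracted. Ligand-only wells will be examined for stimulation independent of antigen, and samples above the cytokine standard curve will be diluted and measured again.
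3. A four-parameter logistic curve will be fitted for each donor and reagent. We will extract the maximum response and the half-maximal concentration (EC50), flagging curves without a defined plateau.
4. Log EC50 values will be compared within donors. Relative potency will equal the EC50 of the full-length fusion divided by that of the candidate, summarised as a geometric mean with a 95% confidence interval. Donors will be the unit of replication.
5. The reagent with the lowest EC50 will be chosen, provided its maximum response is adequate and its background is acceptable. Collagen content will carry no penalty. If potencies cannot be distinguished, we will prefer the reagent that varies least between donors.
6. The working concentration will be the lowest tested dose giving at least 90% of the fitted maximum in most donors. It will be confirmed with a freshly thawed aliquot before study samples are run.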